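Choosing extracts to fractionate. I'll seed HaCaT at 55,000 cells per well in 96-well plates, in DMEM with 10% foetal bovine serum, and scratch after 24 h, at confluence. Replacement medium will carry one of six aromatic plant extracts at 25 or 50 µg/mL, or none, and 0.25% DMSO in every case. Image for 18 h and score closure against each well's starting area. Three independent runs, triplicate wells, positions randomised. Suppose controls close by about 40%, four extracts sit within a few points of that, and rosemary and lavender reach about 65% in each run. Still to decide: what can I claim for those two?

My first question is what separates the treated wells from the controls, apart from the extract. DMSO can affect keratinocyte growth and movement, but every well gets 0.25%, a level HaCaT generally tolerate. Its direct effect is therefore shared. To mislead me, it would have to interact with just two extracts strongly enough to add 25 points of closure. With controls closing normally and four extracts matching them, that seems unlikely.

Does dividing by starting area really cancel differences in scratch width? Not entirely, since the same edge advance closes a larger fraction of a narrow gap. But going from 40% to 65% would require scratches nearly 40% narrower, consistently in the rosemary and lavender wells across three randomised runs. I wouldn't expect that, and the starting images would show it.

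Then I wonder what fills the gap. In 10% serum, HaCaT divide roughly once a day, so proliferation could contribute over 18 hours, alongside migration and spreading. That limits what I can say about mechanism, but any of these would be real activity worth following.

I can claim that rosemary and lavender extracts reproducibly increase HaCaT scratch closure at the effective doses tested, from about 40% to 65% at 18 hours, roughly 1.6 times the vehicle control. That justifies choosing both for fractionation. I would call the effect enhanced closure in vitro, and claim migration specifically only if it persisted with division blocked, for example by mitomycin C.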